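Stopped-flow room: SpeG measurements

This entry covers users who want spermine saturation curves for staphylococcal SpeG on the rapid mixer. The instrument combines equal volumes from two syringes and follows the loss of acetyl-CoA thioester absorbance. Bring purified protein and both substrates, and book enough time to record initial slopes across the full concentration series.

1. Include spermine in every enzyme dilution. It binds an allosteric site, and polyamine-free SpeG can look sigmoidal and roughly a thousandfold less efficient.
2. Load enzyme together with twice the final spermine concentration, counting carryover. Giving enzyme its own syringe would leave it unprimed.
3. Pre-incubate at each concentration until slopes stop changing, because the necessary time is unknown.
4. Fire against 2 mM acetyl-CoA, so catalysis begins after priming.
5. Record the arrangement and compare matched unprimed shots, since priming's own contribution remains uncertain.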